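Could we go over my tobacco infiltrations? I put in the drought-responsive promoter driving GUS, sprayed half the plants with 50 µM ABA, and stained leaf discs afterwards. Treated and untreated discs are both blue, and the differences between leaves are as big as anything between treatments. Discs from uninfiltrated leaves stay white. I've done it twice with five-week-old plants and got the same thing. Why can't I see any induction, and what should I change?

Most likely your promoter is already on in the controls, and the stain is hiding any further increase. Infiltration wounds and stresses the leaf, Agrobacterium adds to that, and many template copies raise the baseline. X-Gluc staining then saturates, so discs with severalfold different activity can look equally blue.

First, though, check whether your GUS contains an intron. Agrobacterium can express intronless GUS from many plant promoters, and white uninfiltrated discs only rule out the plant's own activity. Stain a pellet of your culture alongside the empty strain. If only yours turns blue, switch to intron-containing GUS before doing anything else.

For the next run, infiltrate at an OD600 of 0.1 to 0.2, use the same one or two expanded leaves on each plant, and keep the plants well watered. After about 48 hours, punch discs from one infiltrated area, avoiding the syringe mark, and divide them between 50 µM ABA and matched solvent in dilute MES buffer. Float them for 8 to 24 hours. This gives each leaf its own control and gets ABA in more reliably than spraying. Use six plants, pooling three or four discs per treatment from each, and freeze some discs at the start to show how much GUS was already there.

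Measure activity with the fluorometric MUG assay, taking several time points to stay in the linear range. Normalise to co-infiltrated 35S-luciferase if you can, or otherwise to protein, and calculate induction within each leaf. If staining is your only option, stop at one, two and four hours rather than going overnight.

Include a known ABA-responsive promoter such as RD29B. If that responds and yours doesn't, try dehydration, because some drought promoters are largely ABA-independent, or your fragment may lack the necessary elements. If neither responds, check a native ABA-induced gene by qPCR to confirm that the treatment worked. If the baseline remains high despite all this, move to stable lines.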